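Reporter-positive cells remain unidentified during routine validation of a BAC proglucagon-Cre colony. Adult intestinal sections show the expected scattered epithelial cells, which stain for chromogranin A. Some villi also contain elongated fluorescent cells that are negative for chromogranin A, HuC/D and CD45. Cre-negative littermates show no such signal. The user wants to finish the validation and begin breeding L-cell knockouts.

Restain for GLP-1, vimentin and α-smooth muscle actin, and make the lamina propria a primary scoring compartment. This driver labels hormone-negative mesenchymal cells that appear after birth, and endocrine, neuronal and immune markers cannot identify them. Use both mesenchymal markers, since either alone misses some cells. Confirm identity by core position, spindle shape and absent GLP-1.

Across many adult villi, calculate specificity as labelled GLP-1 cells divided by all labelled cells, including stroma. Deletion there can apparently produce a phenotype. Evidence for that is narrow, so test your gene's expression and recombination in separated stromal and epithelial fractions.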